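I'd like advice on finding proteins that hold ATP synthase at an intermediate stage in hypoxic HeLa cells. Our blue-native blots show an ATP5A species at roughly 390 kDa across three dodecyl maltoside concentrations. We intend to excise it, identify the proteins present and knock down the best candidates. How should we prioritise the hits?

First establish that your intermediate exists without Coomassie G-250. That dye can break F1 off mature ATP synthase, producing a band of just this size, and all three detergent conditions contained it. You could be screening debris.

Switch to high-resolution clear-native PAGE, dropping Coomassie completely and putting 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Reports of the breakage are qualitative and cannot predict your case, so run the same extract on a separate blue gel. Proceed only if the species survives without dye. Then excise it from the clear gel and favour proteins enriched over normoxic controls.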